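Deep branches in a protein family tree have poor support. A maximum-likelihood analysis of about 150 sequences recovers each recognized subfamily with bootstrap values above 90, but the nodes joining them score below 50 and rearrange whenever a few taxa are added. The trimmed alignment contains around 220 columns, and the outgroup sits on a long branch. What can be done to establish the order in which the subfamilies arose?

The likeliest explanation is that 220 columns hold too little information to resolve short, ancient branches, with the distant outgroup adding instability. You may recover part of the order, but treat the branching pattern and the root as separate problems.

Start by rerunning without the outgroup. If the subfamily relationships stabilize, rooting is the main difficulty. If they still move, the ingroup signal is weak or poorly modeled. Then work through these steps:

- Recover more sites. Realign with MAFFT L-INS-i, guided by structures where possible, and compare light trimming with none, since aggressive trimming discards signal.
- Improve the sampling. Add early-diverging members of each subfamily to break long branches, and remove fragments and unstable sequences identified by RogueNaRok. More close relatives will add little.
- Use a better model. In IQ-TREE, compare LG+C20+G and LG+C60+G with your current model, as profile mixtures resist long-branch attraction better. Run about ten independent searches. PhyloBayes on a reduced set is a useful cross-check, provided the chains converge.
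- Root it in several ways. Use multiple sequences from the closest related family, then compare with minimal ancestor deviation and a nonreversible model. With a reliable species tree, reconciliation in GeneRax or ALE can also place the root and duplications.
- Seek independent evidence. Shared introns, indels, domain arrangements and synteny can unite subfamilies, while their taxonomic distributions bracket their ages, allowing for losses and transfers.

Finally, build constrained trees for the competing arrangements and compare them with an AU test. If several cannot be rejected and the independent evidence does not decide, show the backbone as a polytomy and report the order as unresolved. More bootstrap replicates will not help, and higher ultrafast bootstrap values or posterior probabilities alone do not mean you have gained resolution.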